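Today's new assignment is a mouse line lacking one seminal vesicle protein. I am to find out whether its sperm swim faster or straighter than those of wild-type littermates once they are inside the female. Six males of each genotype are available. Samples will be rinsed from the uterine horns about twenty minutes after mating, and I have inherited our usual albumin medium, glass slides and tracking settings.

This mutation could alter how sperm cling to a slide. Most freshly ejaculated mouse sperm catch on glass by the head even with albumin present, probably because of gland secretions. Their tails keep working, so software may score them as poor swimmers. A less sticky mutant would look faster, and filtering would leave me only a selected few.

I need a surface that demonstrably lets them go. I'll dip warm, clean slides and coverslips in molten 0.5–1% aqueous agarose, drain and dry them, and mount them film inward with 100 µm spacers. Before loading, I'll wet the chamber with 37°C medium and drain it.

Agarose is unproven here, so fresh uterine sperm from each genotype will go into both coated and plain chambers. I want no more than about one motile cell in ten held by the head, even briefly, and no weakening of the beat. Failing that, I'll repair the film or try poly-HEMA.

Then I'll record at a fixed, short delay, compare unattached tracks, and list attachment for each male.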